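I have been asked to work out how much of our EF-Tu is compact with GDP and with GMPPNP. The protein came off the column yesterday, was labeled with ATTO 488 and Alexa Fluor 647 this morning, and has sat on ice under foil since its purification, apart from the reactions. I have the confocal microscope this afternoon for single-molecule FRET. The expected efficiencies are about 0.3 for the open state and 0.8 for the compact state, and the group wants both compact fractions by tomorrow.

Is there any reason to doubt the high-FRET counts? Labeled EF-Tu can unpredictably gain a population at E = 0.9–1 after freezing and thawing, even when flash-frozen in 25% glycerol. That population can blend into the compact peak, so a thawed aliquot needs checking against never-frozen protein. But this batch was labeled today and has never been frozen. It is already the material I would want, and I can go ahead as usual.

I will incubate 1 µM protein with 10 mM of each nucleotide, in separate tubes, for two hours at 37 °C. I should allow the full time, because measuring straight after adding GDP gives a higher compact fraction. Then I will dilute to 50–100 pM in buffer containing 1 mM of the matching nucleotide and 0.1 mg/mL BSA.

I will select doubly labeled molecules, fit the open and compact populations, and report the compact share of the total, keeping the bursts above 0.9. I expect GMPPNP to shift the balance toward compact. Tomorrow's numbers will be marked as coming from one preparation, with the usual replicates to follow.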